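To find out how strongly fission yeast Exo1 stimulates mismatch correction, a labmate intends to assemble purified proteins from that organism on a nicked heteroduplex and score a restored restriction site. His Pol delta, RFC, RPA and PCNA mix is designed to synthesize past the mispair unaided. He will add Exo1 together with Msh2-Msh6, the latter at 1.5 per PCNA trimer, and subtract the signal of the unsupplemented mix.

Run three reactions without Exo1 first: the mix alone, with Msh2-Msh6, and with Msh2-Msh6 plus PCNA in clear excess over it. Compare yields and look for slow, flap-bearing fragments. With budding yeast proteins, a slight excess of Msh2-Msh6 nearly eliminates Pol delta's strand-displacement product, perhaps by sequestering PCNA, and nuclease restores product. Should the fission yeast proteins behave alike, his subtraction would undervalue Exo1. If the signal is present, lost and then recovered, he should start with Msh2-Msh6 without Exo1 as his baseline.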